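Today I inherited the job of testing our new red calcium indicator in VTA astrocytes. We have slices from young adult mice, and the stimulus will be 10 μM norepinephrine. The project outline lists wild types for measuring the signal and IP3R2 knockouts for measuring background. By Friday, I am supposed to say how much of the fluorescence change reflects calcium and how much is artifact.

I cannot treat knockouts as blanks. Most of their somata may produce a real, steady calcium rise, around one third of the oscillating wild-type peak, so subtracting it would discard signal.

First I need convincing wild-type responses here. Nearly universal activation is possible, but labs disagree for unidentified reasons, and I might see nothing even at 40 μM.

Then I will calculate (F − F0)/F0 against pre-drug fluorescence and compare maxima, areas and shapes between genotypes. The evidence is slim and may not transfer between indicators, so I will check GCaMP6f slices alongside.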